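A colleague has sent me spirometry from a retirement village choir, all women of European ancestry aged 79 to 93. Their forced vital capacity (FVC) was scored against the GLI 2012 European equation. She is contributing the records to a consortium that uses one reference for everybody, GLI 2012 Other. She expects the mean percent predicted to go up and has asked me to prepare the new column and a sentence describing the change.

The first thing to settle is whether the destination equation has its own refitted age curve, and this one does not. GLI 2012 Other averages the four groups and keeps the age trajectory they share, so her expectation is right.

These ages would have mattered with GLI 2023. That reference was fitted afresh with a single weight per group and sex, and it seems to have taken up age-related shifts in ancestry mix. Its FVC passes the European prediction at roughly 78 in women and 91 in men of average height, pushing scores down thereafter. With Other, the prediction stays a fixed proportion below the European one, so the curves cannot cross.

I can simply compute each singer's Other prediction from her age and height, fill the column with 100 × measured FVC / prediction, and take the mean. Every score will rise by the same factor.

My sentence will read, "Percent predicted FVC is higher under GLI 2012 Other because it predicts proportionally smaller volumes at every age."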